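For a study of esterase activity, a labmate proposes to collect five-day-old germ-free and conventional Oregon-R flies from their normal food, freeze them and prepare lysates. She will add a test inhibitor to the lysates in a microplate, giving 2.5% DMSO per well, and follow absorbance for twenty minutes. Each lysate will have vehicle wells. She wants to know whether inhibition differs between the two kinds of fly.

The plan is sound. The concern with 2.5% DMSO arises when living, young germ-free Oregon-R adults drink it in sucrose solution, where it causes deaths that conventional flies escape. Here the flies are frozen before any solvent is added, so their survival cannot distort the measurement. The vehicle wells already account for DMSO's direct effect on enzyme activity. She should keep the solvent equal across wells, divide each inhibited rate by the same lysate's vehicle rate, and proceed at 2.5%.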